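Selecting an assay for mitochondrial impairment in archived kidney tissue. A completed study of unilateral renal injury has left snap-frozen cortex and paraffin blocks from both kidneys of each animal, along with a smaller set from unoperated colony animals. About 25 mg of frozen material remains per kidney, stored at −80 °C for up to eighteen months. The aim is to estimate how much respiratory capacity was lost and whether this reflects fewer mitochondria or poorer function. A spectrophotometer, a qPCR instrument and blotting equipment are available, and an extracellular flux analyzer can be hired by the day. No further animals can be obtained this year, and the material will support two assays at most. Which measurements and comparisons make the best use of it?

Use frozen-tissue respirometry and citrate synthase activity on the same homogenate. Freezing destroys coupling, so ATP-linked respiration is unmeasurable, but maximal electron transport capacity largely survives.

1. Homogenize 10 to 15 mg in cold, detergent-free mitochondrial assay buffer, reserving an aliquot for citrate synthase. Keep the remaining tissue frozen.
2. On the flux analyzer, first titrate about 1 to 8 µg protein per well, spun onto the plate, with cytochrome c and alamethicin at about 10 µg/mL each.
3. Run triplicates with 1 mM NADH or 5 mM succinate plus 2 µM rotenone. Follow with antimycin A, ascorbate/TMPD and azide to obtain background and complex IV rates. Pyruvate and malate work poorly after freezing.
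4. Measure citrate synthase at 412 nm. Lower respiration per milligram of tissue with normal respiration per unit of citrate synthase suggests fewer mitochondria, while a lower ratio suggests poorer function.

Compare injured and opposite kidneys within animals, then both against the colony kidneys, because the opposite kidney may itself have changed. Match age, sex and storage time where possible, mix groups across plates, and note that colony animals don't control for surgery. Existing histology, or Sirius red on the blocks, can show how much loss reflects scarring without using frozen tissue.

If hiring is impractical, substitute spectrophotometric complex I, II and IV activities for respirometry.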